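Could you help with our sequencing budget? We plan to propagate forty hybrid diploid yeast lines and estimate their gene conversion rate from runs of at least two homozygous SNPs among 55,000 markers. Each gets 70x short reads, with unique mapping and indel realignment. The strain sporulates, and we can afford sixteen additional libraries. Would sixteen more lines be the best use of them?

Your estimate depends on picking scarce events out of a huge unchanged background. There, a low error rate can contribute much of the total, and replication repeats the bias. Malaria geneticists meet this when technical knockout failures make dispensable genes look essential, however many dishes they try.

Your counterpart is a few neighbouring markers that share reads and falsely appear homozygous. More lines would just tighten the interval around an inflated rate.

Even at 70x, tracts below ten SNPs, particularly two or three, can be spurious, probably from diploid genotyping error. Spend the sixteen libraries on complete tetrads from four of your lines. Begin with a ten-SNP minimum, then adjust it to where all tested tracts segregate 4:0. Apply that cutoff to all forty lines, keeping unconfirmed shorter runs out of the rate.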